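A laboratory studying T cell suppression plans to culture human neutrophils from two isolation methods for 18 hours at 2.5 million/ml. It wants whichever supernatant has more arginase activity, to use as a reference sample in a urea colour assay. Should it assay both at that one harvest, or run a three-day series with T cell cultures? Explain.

Model answer: An early harvest judged by enzyme activity can mislead, because capacity says little about how much substrate has gone, and faster products may govern a living readout. Neutrophil medium gains a small T cell stimulant within minutes, while arginase needs about 48 to 72 hours of conditioning to dominate. These supernatants might well boost proliferation.

That matters only if activity is used to predict what T cells will do. Here the material is destined for a chemical assay, and activity is itself the quantity wanted. The laboratory should take the single harvest, assay equal volumes in the linear range with blanks for existing urea, and choose the more active supernatant.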